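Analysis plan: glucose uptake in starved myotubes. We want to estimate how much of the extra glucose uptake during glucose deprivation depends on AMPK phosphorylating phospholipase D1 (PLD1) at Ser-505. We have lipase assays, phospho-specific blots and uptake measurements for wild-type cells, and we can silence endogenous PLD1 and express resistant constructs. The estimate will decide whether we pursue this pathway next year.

The estimate will come from comparing wild type with the glutamine mutant S505Q. The customary alanine substitution reportedly abolishes basal lipase activity, so it would credit one phosphate with everything PLD1 contributes to uptake. Glutamine blocks phosphorylation while preserving basal activity. Because the evidence is thin, we will build and check both, as we would at an untested site.

1. Measure lipase activity in fed, silenced cells carrying mutant (M), wild type (W) or empty vector (V), with construct expression matched.
2. Calculate (M − V)/(W − V). Before viewing any deprivation data, confirm that S505Q is near one within replicate variation, and reject any mutant near zero. If neither preserves activity, we will report no estimate.
3. Confirm that deprivation still activates AMPK and that the mutant loses the phosphorylation signal.
4. Measure lipase activity and uptake with and without glucose, reporting absolute values and fold changes. Include catalytically inactive PLD1 to show complete loss of function.

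Given similar baselines, the estimate is one minus the ratio of the mutant's rise in uptake to the wild type's rise.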